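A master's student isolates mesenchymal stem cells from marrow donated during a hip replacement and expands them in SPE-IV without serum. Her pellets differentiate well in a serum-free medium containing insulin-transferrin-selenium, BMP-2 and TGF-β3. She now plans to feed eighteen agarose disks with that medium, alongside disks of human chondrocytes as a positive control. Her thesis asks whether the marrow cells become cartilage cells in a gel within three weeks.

1. What should she change, and why?

She should include 5% SPE-IV throughout induction. Pellet medium alone can let these cells die in agarose, whereas the addition preserves viability and still allows differentiation.

2. Would her positive control reveal the danger?

It would not. Embedded chondrocytes survive without the supplement, just as her pellets did.

3. How can she confirm that the change helps?

Around day 10, she should compare live/dead staining of undigested marrow-cell disks fed with and without SPE-IV. The evidence is limited, so 5% is a starting dose.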